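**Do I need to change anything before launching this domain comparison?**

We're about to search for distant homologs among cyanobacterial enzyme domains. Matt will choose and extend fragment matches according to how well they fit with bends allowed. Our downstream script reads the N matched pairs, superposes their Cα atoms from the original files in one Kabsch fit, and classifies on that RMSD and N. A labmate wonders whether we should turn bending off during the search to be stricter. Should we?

**Best answer**

Leave it on. Bending hurts the classification of distantly related domains when the final RMSD is taken from the bent structures. Decoys get a large reduction along with homologs, and the groups become harder to distinguish than with rigid RMSD.

Your script reads the original files and fits all the matched atoms together, so no fragment transformation reaches the classifier. Bending only helps decide which residue goes with which, and that is an appropriate use for it. If two domains agree only when their pieces are moved independently, the disagreement will show up in your final RMSD.

Calibrate in the ordinary way. Calculate RMSD − mN from your script's output, treating lower scores as stronger support for homology. Set m and the acceptance threshold so that at least 90% of known homologs pass and as few random decoys as possible join them. Check the rule against realistic decoys on superfamilies you didn't tune on, then launch the cyanobacterial search with the pipeline you have.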